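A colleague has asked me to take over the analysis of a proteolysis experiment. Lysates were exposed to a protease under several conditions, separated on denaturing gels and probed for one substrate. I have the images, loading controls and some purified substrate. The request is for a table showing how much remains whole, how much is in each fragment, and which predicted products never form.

The usual calculation divides each band by the summed signal in its lane, which assumes that every form is detected equally well. That can fail even when all of them keep the complete epitope, and normalizing to a loading control leaves the error untouched. How often it fails is not established, so I should check this antibody against something independent.

My reference will be purified substrate digested with tenfold steps of protease. I will split each digest between a Coomassie gel and a blot, use dilutions that respond linearly, and assign bands by mass spectrometry. With stain intensity C, calculated mass M and blot intensity W, each form's approximate response is r = W/(C/M). My table will list 100 × (I/r)/Σ(I/r) for each experimental intensity I, covering only the tracked forms, once a second digest confirms the correction.

The missing products need their own controls. I will add reference digest to denatured lysate and see how little of each I can detect. Wherever a meaningful amount would escape me, I will write "inconclusive" and try another antibody.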